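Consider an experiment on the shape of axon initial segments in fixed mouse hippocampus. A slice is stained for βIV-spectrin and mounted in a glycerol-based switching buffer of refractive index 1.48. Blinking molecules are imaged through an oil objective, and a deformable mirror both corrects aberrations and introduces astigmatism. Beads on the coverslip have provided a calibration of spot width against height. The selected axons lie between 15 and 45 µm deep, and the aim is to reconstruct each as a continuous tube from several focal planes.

The applied astigmatism must increase with depth, by the amount that keeps the calibration curve constant. Although 1.48 is close to the index of oil, the mismatch produces spherical aberration that grows with depth. The mirror removes its lower orders, but the remainder suppresses ellipticity, so a fixed setting yields flattened, disconnected slabs. Recalibration alone is insufficient, because axial error is roughly the uncertainty in the width difference, wx − wy, divided by its slope against z. Halving the slope doubles the error.

The amplitudes are found and used as follows.

1. Take the coverslip curve of wx − wy against z as the reference.
2. Simulate the point spread function, preferably vectorially, at each depth d. Use the path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], where ns and ni are the sample and immersion indices, NA is numerical aperture and ρ is normalized pupil radius. Keep NAρ below ns.
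3. Refocus and subtract only the modes that the mirror corrects. Retaining the higher orders is essential, since they cause the loss.
4. Add trial astigmatism amplitudes, fit the spots with the experimental localization software, and tabulate the best match to the reference at each depth.
5. At each axon, measure depth, pre-correct spherical aberration and optimize the mirror on blinking molecules, for example with REALM.
6. Add the tabulated amplitude. Confirm that spots elongate in perpendicular directions across focus and that stage steps, scaled for focal shift, give matching z shifts.
7. Record overlapping planes, assign z from the matched curve, correct drift and focal shift, and merge.

Shared structures should coincide, and the axons should appear hollow, although this does not establish absolute diameter accuracy. Each combination of optics, buffer and corrected modes needs its own table. Beyond about 50 µm, background in stained tissue can limit correction and detection regardless of astigmatism.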